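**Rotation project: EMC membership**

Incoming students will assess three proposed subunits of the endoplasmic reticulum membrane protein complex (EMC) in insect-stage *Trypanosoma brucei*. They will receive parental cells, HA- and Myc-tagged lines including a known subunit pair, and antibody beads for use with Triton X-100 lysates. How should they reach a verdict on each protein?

Beads capture one tagged protein, and blotting reveals its passengers. Genuine partners in this EMC often appear in only one of the two possible captures, so requiring both loses members.

1. Run native gels first to see assembled complexes, using parental lanes to identify background.
2. Compare the known pair's migration and both captures, since laboratories get differing results.
3. Lower the detergent gradually before retagging or dismissing a bandless candidate, because extraction can dislodge subunits.
4. Accept proteins showing repeatable co-migration and specific co-precipitation, whichever direction supplies it.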